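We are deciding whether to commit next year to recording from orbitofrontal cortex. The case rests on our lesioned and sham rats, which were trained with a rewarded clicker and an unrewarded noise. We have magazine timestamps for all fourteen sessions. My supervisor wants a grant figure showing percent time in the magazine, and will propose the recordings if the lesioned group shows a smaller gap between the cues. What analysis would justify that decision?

**Best answer:** First establish whether a smaller gap would mean poorer discrimination. Even intact rats differ in whether they express learning by staying, revisiting or arriving promptly. If your lesion turns waiting into brief checking, time could suggest a deficit in rats that distinguish the cues perfectly well. A ratio of times would inherit that problem.

Start by giving every trial three values: number of entries, percentage of the cue spent inside, and cue length minus latency to enter. All are zero when there is no magazine activity. Settle on a consistent latency rule for rats already inside at cue onset.

Stack each rat's clicker and noise trials from all sessions in its own matrix. If learning was slow, consider a late window shared by all rats so that early variance does not take over. Z-score each column over the whole matrix, which preserves cue and session differences.

Next comes the part that matters most. Fit a principal component analysis to each rat individually, withholding cue labels, so the weights can reflect its own style. Multiply each trial's z-scores by the first component's loadings and sum them, orienting this PC1 score so that approach is positive. Examine the loadings and curves to verify that it tracks the rat's clearest measure and is not just session drift.

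Take means per rat, cue and session, and run a mixed ANOVA for the lesion × cue and lesion × cue × session interactions. Repeat for each raw measure, and put all four in the figure. Judge overall responding from the raw panels, because z-scoring removes it.

An impairment that persists in PC1 strengthens your proposal. One found only in raw measures points toward altered response style. Stay cautious, because lesion evidence for this scoring is very thin, false-positive rates are untested, and different loadings limit comparisons between rats.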